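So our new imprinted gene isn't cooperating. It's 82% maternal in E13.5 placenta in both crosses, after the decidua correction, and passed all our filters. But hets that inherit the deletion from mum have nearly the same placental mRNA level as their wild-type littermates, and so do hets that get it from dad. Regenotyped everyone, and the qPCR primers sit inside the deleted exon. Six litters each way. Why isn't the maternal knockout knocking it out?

Most likely, the bulk of that mRNA comes from the mother's own cells, and the gene only looks imprinted. Maternal tissue gives a maternal bias in both crosses, and a het dam supplies the same transcript to every placenta in her litter, whatever its genotype. I'd suspect the thin band of maternal cells touching invasive trophoblast. They cling to the fetal sample but are diluted in bulk decidua, so their genes can stay undercorrected and pass your filters even when the genome-wide ratio returns to 50:50. Genes made by maternal blood or immune cells can also slip through. Your numbers fit: if 64% of the transcript came from the dam and 18% from each fetal allele, you'd see 82% maternal, and either deletion would remove only 18%, easily missed by qPCR.

The quickest check is to look the gene up in spatial single-cell data, then confirm by RNAscope on sections with the decidua attached. Signal in maternal cells at the interface makes your 82% uninterpretable, even if trophoblast expresses it too. You can also plot the uncorrected maternal fraction and total expression against decidual markers such as Prl8a2 in your existing data, though a flat line won't exclude interface cells. Also compare wild-type placentas from het and wild-type dams, since a maternal source predicts less mRNA with a het dam.

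The decisive test is to cross hets and measure the deleted exon in null placentas, provided they survive to E13.5. Any transcript containing it must come from the dam. If nulls die earlier, or to measure the fetal allelic ratio itself, transfer F1 embryos into recipients of a third strain distinguishable at this gene. Treat imprinting as unresolved meanwhile. If the fetal alleles prove equally expressed, drop the imprinting call and recheck your other maternal candidates.

If the transcript really is fetal, the next possibility is compensation by the paternal allele, or imprinting that occurs in your hybrids but not on the knockout background. Cross het females to males of your other strain and measure each allele's absolute abundance by digital PCR. Compensation will raise paternal output above that of wild-type littermates, whereas a background effect should restore the expected large drop.

Before breeding anything, run no-RT controls and sequence the qPCR product. Primers within one exon also amplify genomic DNA, and possibly a pseudogene or paralogue, which could mask a real loss.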